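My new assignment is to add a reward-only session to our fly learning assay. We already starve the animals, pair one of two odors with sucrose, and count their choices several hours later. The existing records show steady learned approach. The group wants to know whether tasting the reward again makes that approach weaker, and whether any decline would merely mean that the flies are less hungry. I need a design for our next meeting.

The first thing I must settle is where they taste it. Reusing the maze would be convenient, but sucrose there generally leaves the preference untouched, so I could miss the answer altogether. I need copies of their agar housing vials, lined with dried sucrose paper. I must also keep scents out, since pairing the sugar with a new odor shields the old memory.

Would I choose differently if we trained in vials? I would not, because vial exposure works then as well. Similarity to the training setting is not the deciding factor.

I will propose five minutes of exposure at three hours, followed by sugar-free housing and a choice test six hours after training. Plain-paper controls will get identical transfers. For the hunger question, one extra group gets five minutes of ordinary food, and another gets sucrose three hours before training. Both should retain normal scores. I will budget for at least ten reciprocal replicates each.

The vial requirement is unexplained and comes from a single laboratory, so a maze-exposed group would be a useful local check. I will describe any decline as weaker memory expression, since behavior cannot establish erasure.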